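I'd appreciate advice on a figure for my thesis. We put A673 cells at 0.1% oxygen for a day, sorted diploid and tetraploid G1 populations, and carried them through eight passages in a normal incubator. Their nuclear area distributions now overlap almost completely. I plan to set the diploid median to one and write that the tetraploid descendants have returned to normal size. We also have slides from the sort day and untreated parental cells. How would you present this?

Writing "returned to normal" could get the direction of change backward. Diploids sorted after severe hypoxia can develop large nuclei over later passages, while never-hypoxic diploids remain unchanged. Both of your populations may be enlarged, which would also give a ratio near one.

First, replace the reference. Sort both ploidies from untreated cells and carry them to passage eight, checking that the diploids keep their size. Your untreated parental cells can serve meanwhile.

Next, measure every fraction at that passage and calculate log2(area / unexposed diploid median). Plot on common bins, and give each median ratio and the proportion beyond the reference's 95th percentile.

Then use the sort-day slides to establish which population moved. Late overlap alone demonstrates neither reversion nor a failed sort.

Finally, confirm current ploidy by DNA cytometry or chromosome counts. Review the original purity and repeat the sort independently, since contaminating tetraploids could have overgrown the diploids. Delayed conversion is supported only by nuclear areas in one line, so let these checks decide your wording.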